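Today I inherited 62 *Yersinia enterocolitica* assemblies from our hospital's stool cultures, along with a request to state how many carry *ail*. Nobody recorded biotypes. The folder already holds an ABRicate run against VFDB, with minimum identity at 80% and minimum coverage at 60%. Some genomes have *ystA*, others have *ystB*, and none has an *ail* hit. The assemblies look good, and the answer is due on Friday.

A table like this comes from matching contigs to stored reference genes and discarding matches below the cutoffs. A blank can therefore mean either that the gene is absent or that it differs too much from the reference. This screen can lose every *Y. enterocolitica ail* while retaining other virulence genes and *Y. pseudotuberculosis ail*. Divergence is the likely cause, though that is unproven. The *ystA* hits bother me, because those strains usually have *ail* too.

I'll look up which species supplied our database entry. Above all, I'll put a known biotype 4 carrier through the same command, since only a control of my own species tests what I need. If it comes back blank, the existing negatives tell me nothing.

Then I'll annotate all the assemblies with Bakta and align candidates to *Y. enterocolitica ail*, watching for OmpX. My cutoffs must separate known carriers from non-carriers, and I'll compare the calls with *ystA* and sequence type.

Friday's answer will include the confirmed count, methods, database version, thresholds and control results. If I haven't finished, I'll write "carriage undetermined."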